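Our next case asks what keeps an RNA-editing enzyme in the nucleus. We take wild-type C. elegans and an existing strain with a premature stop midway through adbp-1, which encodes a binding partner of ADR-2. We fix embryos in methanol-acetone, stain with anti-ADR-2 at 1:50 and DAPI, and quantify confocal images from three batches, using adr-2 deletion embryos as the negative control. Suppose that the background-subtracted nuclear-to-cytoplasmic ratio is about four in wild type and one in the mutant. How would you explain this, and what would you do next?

Immunostaining works most simply on thin, permeable cells whose proteins stay put during fixation. Worm embryos have an eggshell, and methanol-acetone can lose some soluble protein, so I would first consider access and extraction. With the usual freeze-cracking, however, this is a well-suited fixation for embryos. Uneven antibody entry mostly affects both compartments together, and extraction would need a fourfold compartment bias specific to one genotype to create your result. That is unlikely.

A more relevant possibility is that ADR-2 becomes unstable without its partner, leaving only background with a ratio near one. Your deletion embryos address this directly. Provided the mutant signal is clearly above theirs, a background-subtracted ratio of one describes real protein, even if its abundance has fallen. Mitotic cells would also flatten the ratio, but scoring interphase nuclei in stage-matched embryos takes care of that.

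I would read the result as showing that ADBP-1 is needed to concentrate ADR-2 in the nucleus, with the enzyme spreading through both compartments in the mutant. It does not yet distinguish import from retention, and the truncated allele need not be a null. Next, restore wild-type adbp-1 and look for a ratio near four, which would also exclude a background mutation. Measure ADR-2 abundance by western blot and sequence known editing targets, expecting intronic editing to fall. Then use tagged ADR-2 for photobleaching measurements of nuclear entry and exit, and test whether adding a nuclear localisation signal restores editing without ADBP-1.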